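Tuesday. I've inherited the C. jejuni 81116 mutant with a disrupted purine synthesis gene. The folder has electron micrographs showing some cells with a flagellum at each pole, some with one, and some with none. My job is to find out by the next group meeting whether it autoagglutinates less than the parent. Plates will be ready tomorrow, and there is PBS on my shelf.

Some cells still have flagella, so I'm looking for a partial defect, and my choice of liquid could hide it. Neither PBS nor plain Mueller-Hinton is enough alone. I'll add Mueller-Hinton with 0.002% Tween-20 and stand both strains in each liquid at room temperature, starting at OD600 1.0. What counts is the percentage of turbidity lost from the top milliliter at 24 hours, because by 48 the mutant may have caught up. The detergent recipe has little testing behind it, so I'll confirm any gap with new cultures and show all three media.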